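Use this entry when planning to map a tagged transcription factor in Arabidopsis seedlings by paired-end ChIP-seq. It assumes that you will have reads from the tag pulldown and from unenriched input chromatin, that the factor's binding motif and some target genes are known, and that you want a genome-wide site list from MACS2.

1. Call with and without input at `-f BAMPE -q 0.05`, otherwise identically. Input gives roughly eightfold more peaks in a human liver FXR dataset; any such rise in seedlings, though unconfirmed, could admit noise.
2. Exclude blacklisted regions and compare positions, because totals conceal additions.
3. Keep input if additions are few or clearly more motif-rich than matched random regions, which supports real binding.
4. If they are flat and motif-poor, first try better input or no-control calls without input pileups. Adopt the result if known targets persist and motif content and shape improve.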